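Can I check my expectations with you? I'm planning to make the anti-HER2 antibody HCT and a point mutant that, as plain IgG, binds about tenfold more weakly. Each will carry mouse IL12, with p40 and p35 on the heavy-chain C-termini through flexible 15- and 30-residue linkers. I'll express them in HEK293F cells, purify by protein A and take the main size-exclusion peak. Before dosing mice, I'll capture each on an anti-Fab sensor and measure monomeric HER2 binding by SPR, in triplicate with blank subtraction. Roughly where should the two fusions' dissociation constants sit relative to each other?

We can sketch the molecule with HER2 binding at the Fab tips and IL12 at the far end of the Fc. Could the cytokine or its linkers interfere? To change the ratio, they would have to affect one binding site differently from the other. With the Fc in between and the same fusion in both constructs, that is unlikely. Any mild steric slowing of association should be shared.

Now we follow the preparation. HEK293F cells will glycosylate IL12, but that is remote from the binding site. Protein A elution exposes the fusion to acid, which can cause aggregation, and p40 can form dimers or mispaired products. Prompt neutralisation and taking the main size-exclusion peak should remove most of the trouble, though similarly sized species could remain. Even then, we have the antibody on the sensor, so an inactive fraction mainly reduces the maximum response without shifting the dissociation constant. Faulty IL12 pairing would matter for the mice, but hardly for HER2 affinity.

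Finally, we consider the surface. Anti-Fab capture could obstruct some binding sites, again mostly costing signal, and blank subtraction handles bulk effects and much of the capture drift. Because HER2 is monomeric and in solution, the two antibody arms bind independently, so avidity cannot hide the mutant's weakness. Dense capture could introduce transport limitation and rebinding, but modest loading keeps that far too small to erase a tenfold gap. An error in HER2 concentration would scale both constants equally.

We should therefore expect the mutant fusion's dissociation constant to be about tenfold higher than that of the HCT fusion, with each close to its own plain IgG value, roughly within twofold under matched conditions. The difference will most likely appear as faster dissociation. On HER2-rich cells the apparent gap may be smaller, because both arms can then engage.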